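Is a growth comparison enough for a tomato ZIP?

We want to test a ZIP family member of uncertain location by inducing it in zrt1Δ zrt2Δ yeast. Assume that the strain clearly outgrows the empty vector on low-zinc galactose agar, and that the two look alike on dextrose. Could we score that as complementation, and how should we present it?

The standard approach takes improved growth as the sign of transport, and its weakness is that it can miss a working transporter that slows the cells. Fly Catsup, an ER/Golgi ZIP, does this in ZHY3 yeast by releasing too much zinc into the cytosol. When an induced ER/Golgi ZIP impairs growth, it is therefore worth looking for rescue by 20 µM of the chelator TPEN, with a 3 mM ZnCl₂ plate and a vector control.

In the result you describe, however, induction gives an advantage on low zinc. There is no slowdown to misinterpret, and ordinary scoring applies.

Show tenfold dilutions from density-matched cultures, with the ZIP and vector strains on the same plate and photographed at the same time. Put the dextrose panel next to the induction panel to show equal loading, and repeat with independent transformants. Leave the protein's location to a separate experiment, since growth does not establish it. Report that the gene complements the low-zinc growth defect, supporting a role in zinc transport.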